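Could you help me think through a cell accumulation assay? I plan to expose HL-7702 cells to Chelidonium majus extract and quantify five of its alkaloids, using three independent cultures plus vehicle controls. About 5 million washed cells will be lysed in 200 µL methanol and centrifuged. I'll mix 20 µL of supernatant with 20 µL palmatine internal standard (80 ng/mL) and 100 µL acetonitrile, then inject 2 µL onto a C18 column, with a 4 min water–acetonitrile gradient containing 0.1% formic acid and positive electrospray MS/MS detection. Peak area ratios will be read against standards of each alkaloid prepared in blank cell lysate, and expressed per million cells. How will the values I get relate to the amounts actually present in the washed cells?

Your calculation depends on a given amount of alkaloid producing the same area ratio in samples and standards. A four-minute gradient can leave cell lipids and salts suppressing ionisation, and palmatine won't track all five analytes equally. However, standards in blank lysate experience essentially the same suppression, provided the cell number and solvent match. Washing removes most of the extract, and you inject only 2 µL after a sevenfold dilution, so the remaining mismatch should be small.

I also considered whether the extract could contribute to the internal standard signal, since palmatine is a protoberberine related to this plant's alkaloids. That would lower all five results. Your spike is equivalent to 16 ng in the whole lysate, so the cells would need to carry nearly 2 ng to cause a 10% underestimate. Palmatine is not one of the principal alkaloids of C. majus, and those differ from it in precursor mass, so I wouldn't expect substantial interference. One treated lysate run without internal standard will confirm that for your extract.

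Finally, standards added to cleared lysate don't correct for alkaloid left in the pellet. Sanguinarine and chelerythrine, if among your five, bind proteins and nucleic acids. Still, 200 µL of methanol is roughly ten to twenty times the pellet volume and disrupts most such reversible binding, so losses should be modest. Re-extracting one pellet would show their size.

I expect your values to be close to the amounts actually in the washed cells, roughly within the usual 15% bioanalytical tolerance when inside the calibrated range. If standards are defined by their lysate concentration and processed identically, multiply ng/mL by 0.2 mL and divide by the counted cells in millions, with no further dilution factor. For five million cells, 100 ng/mL is 4 ng per million. This represents cell-associated parent alkaloid, including any bound to membranes.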